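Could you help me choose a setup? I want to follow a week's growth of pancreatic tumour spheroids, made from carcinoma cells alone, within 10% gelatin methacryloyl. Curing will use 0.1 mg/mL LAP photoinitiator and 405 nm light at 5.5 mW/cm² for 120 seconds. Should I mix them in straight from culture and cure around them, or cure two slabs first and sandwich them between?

Most people would worry about ultraviolet damage to DNA, but DNA barely absorbs at your 405 nm.

A better question is whether being present during curing changes the cells. Small manipulations can matter, as with certain yeast that become stickier after merely being spun down and resuspended. Indeed, LAP plus light can kill pancreatic stellate cells, probably through radicals, which is why they get N-acetylcysteine beforehand.

That problem needs a susceptible cell, however, and your spheroids contain no stellate cells or fibroblasts. Tumour spheroids grow without protection at this formulation and dose. Mix them in directly and cure promptly, which also surrounds them more evenly than a sandwich would.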